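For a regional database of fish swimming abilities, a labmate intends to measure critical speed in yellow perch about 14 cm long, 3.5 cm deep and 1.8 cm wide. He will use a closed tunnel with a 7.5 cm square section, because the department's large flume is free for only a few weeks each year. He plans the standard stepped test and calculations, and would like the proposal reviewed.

The section size needs revising. These perch present about 4.9 cm² to the flow, from π × depth × width / 4, and so block nearly 9% of the tunnel. Convention allows 10%, but young grass carp lose close to a quarter of their critical speed between 2% and 9%, even when the tail swings freely. Correcting for solid blocking closes only about a fifth of that gap. Whether perch share the effect is unsettled, and a database needs dependable absolute values.

He should spend his weeks on the large flume validating a compact section. Body area divided by 0.02 calls for a reference about 16 cm square, with even flow. An 11 cm square, near 4%, is a sensible candidate, though being under 5% is no guarantee. Both should be 84 cm long and calibrated separately. He should assign size-matched perch at random, keep temperature and protocol identical, and compare corrected speeds.

If the confidence interval excludes any gap that matters, he can use the compact section and correction for perch of this size. If it is inconclusive, he should add fish. If the compact section is clearly slower, he should collect the database values in the reference.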